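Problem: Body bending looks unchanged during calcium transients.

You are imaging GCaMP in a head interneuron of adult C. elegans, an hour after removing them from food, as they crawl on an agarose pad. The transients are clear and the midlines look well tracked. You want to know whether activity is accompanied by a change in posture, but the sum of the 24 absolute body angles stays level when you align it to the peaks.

Possible cause: Undulation and turning tend to trade off, which can leave their combined measure level. Tests of bend direction or phase can also miss changes in their size.

Remedy: Measure each mode before concluding anything.

1. Obtain eigenworms by PCA of wild-type postures spanning straight travel and turns.
2. Rebuild every angle vector θ from the leading pair: u = (θ·e₁)e₁ + (θ·e₂)e₂.
3. Take Σ|uᵢ| as undulation amplitude and Σ|θᵢ − uᵢ| as turning amplitude.
4. Keep only forward crawling, and repeat your peak alignment for both amplitudes. Begin with 1.5-second comparison windows and adjust them to your transients.

Checks: Look for regular waves in u and greater turning amplitude on curved paths. Review extreme residuals for tracking faults. Require any effect to recur across animals and disappear with time-shifted calcium or a calcium-insensitive reporter.

Interpretation: Opposed changes indicate a shift in the kind of bending, without separating command from feedback. Such masking has been documented for only one neuron, and your level trace does not prove it. Both amplitudes may really be unchanged.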